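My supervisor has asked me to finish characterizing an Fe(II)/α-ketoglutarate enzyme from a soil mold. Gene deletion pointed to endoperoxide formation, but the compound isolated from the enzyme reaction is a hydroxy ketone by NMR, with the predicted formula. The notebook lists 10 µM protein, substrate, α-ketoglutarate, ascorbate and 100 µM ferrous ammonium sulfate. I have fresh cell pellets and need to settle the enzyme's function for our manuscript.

I must repeat the reaction with no added iron, using protein purified without chelators so that it keeps its own metal. The old mixture held about ten times more iron than the active sites could bind. That excess, with ascorbate present, could have opened an endoperoxide and rearranged it into the ketone. The formula would be unchanged, and even flawless spectra would mislead me about the function.

I will run the old recipe beside the new one, stop both without acid, and overlay their chromatograms at the product mass. If a different peak dominates without the supplement, I will isolate it for NMR and seek a 2.016 Da gain on hydrogenolysis, although that reaction can be messy. My explanation has little direct precedent, so I will also see whether Fe(II) and ascorbate alone turn this material into the ketone.

If nothing turns over, I will load the protein with iron and desalt it. If both conditions yield the same ketone, I have no reason to blame the supplement.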